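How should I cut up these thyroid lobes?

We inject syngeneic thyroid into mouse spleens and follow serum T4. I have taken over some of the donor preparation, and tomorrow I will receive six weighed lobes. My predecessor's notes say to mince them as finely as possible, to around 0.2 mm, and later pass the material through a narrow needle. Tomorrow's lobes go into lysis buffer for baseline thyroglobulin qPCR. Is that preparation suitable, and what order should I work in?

Yes, go ahead and disrupt them thoroughly.

Fine mincing causes trouble when thyroid has to survive as a graft in the spleen. Fragments around 0.2 mm tend to disappear there, probably because cutting damages too many follicles and capillaries. Circulation returns in about two days, so pieces of about 0.7 mm through a 20G needle are preferred. Labs have had mixed results with that, and whoever does your grafting should check it by histology at four weeks.

Your lobes, however, are going into lysis buffer. No follicle needs to survive, and large pieces would only slow the buffer's access to the tissue. Use the ordinary procedure.

1. Prepare labeled RNase-free tubes and clean instruments before the lobes arrive. Dispense the volume of lysis buffer that your kit specifies for their weight, with reducing agent if required.
2. Mince each lobe promptly in a little of its buffer, and transfer everything to the tube. Speed matters more than an exact fragment width, because RNA can degrade until the buffer reaches it.
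3. Grind with a pestle or bead mill until no pieces remain. Complete disruption is important for a good yield from so little tissue.
4. Pass the lysate through the needle several times to shear DNA and reduce viscosity. If it clogs, grind again instead of forcing the plunger.
5. Spin out any debris, purify the RNA according to the kit, and include a DNase treatment.
6. Elute in a small volume, then check concentration and integrity.
7. Reverse transcribe equal amounts of RNA. Run thyroglobulin alongside validated reference genes, with controls lacking template and reverse transcriptase.

If the yield is poor, look first for delays after dissection or incomplete homogenization. You have no reason to keep these pieces larger.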